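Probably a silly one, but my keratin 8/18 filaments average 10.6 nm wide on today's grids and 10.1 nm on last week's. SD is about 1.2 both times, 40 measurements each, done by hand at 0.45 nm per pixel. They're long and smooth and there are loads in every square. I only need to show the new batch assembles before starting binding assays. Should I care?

No, your new batch assembles well, so go ahead with the binding assays. Abundant, long, smooth filaments about 10 nm wide are just what keratin 8/18 should give.

The 0.5 nm difference is about one pixel and just under two standard errors of the difference. Stain depth, flattening and where you place the edges by hand can easily shift the mean that much between sessions, so more measurements wouldn't change the decision.

Save a few representative images with the batch number and assembly conditions. If your binding assay uses cosedimentation, include a keratin-only tube, which will also show what fraction has assembled, and a partner-only tube to check that the partner doesn't pellet by itself.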